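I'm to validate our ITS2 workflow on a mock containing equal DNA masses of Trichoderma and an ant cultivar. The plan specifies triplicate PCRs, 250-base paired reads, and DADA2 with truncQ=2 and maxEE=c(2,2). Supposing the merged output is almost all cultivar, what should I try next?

I'd be judging the whole mixture after a cleanup, and cleanups distort proportions when their losses fall unevenly. Spinning debris out of worm homogenate also removes membrane-bound proteins, so a protein can seem depleted when it is sitting in the pellet.

My pellet is the rejected reads. If Trichoderma is concentrated there, I could wrongly blame the primers. In fact its forward reads can lose quality abruptly halfway along, and filtering and merging then remove nearly all of them. Relaxing maxEE probably won't do, since bad tails still obstruct merging.

So before repeating any PCR, I'll put the primer-free reads through paired-end Trimmomatic with SLIDINGWINDOW:5:20. Then I'll filter with truncLen=0 and minLen=50, relearn errors, denoise and merge, and see whether the Trichoderma counts return.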